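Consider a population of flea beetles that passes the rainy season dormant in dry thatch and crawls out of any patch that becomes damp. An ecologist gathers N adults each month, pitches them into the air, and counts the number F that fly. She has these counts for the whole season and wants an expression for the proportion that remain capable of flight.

Start with what must happen for a flight to be counted. The beetle must be capable, it must be prompted to leave, and it must leave by air while someone is watching.

Let p be the proportion capable of flight. Let m be the probability that a capable beetle tries to escape the stimulus, and let a be the probability that it then does so by flying within the observation period. It follows that

expected F/N = p × m × a.

Thus F/N estimates p only when both m and a are near one. For dormant beetles pitched into the air, m can be almost zero. The count can then be zero even if p is one, and a larger sample will not remove the bias.

The first requirement is therefore to raise m. These beetles still avoid dampness, which suggests a wet surface. The second is to raise a by removing the option of walking away, which suggests surrounding that surface with water.

Together these requirements give the procedure. Centre an earthen tile in a plastic tray, away from the sides, and fill until the tile is half immersed, with its exposed part wet. Transfer about 20 randomly sampled adults onto it, or one at a time if independent outcomes are needed. Use a preliminary run to choose a duration that amply exceeds the longest takeoff delay. Count departures by air as F, and keep separate totals for beetles that remain or go into the water. Repeat at monthly intervals until after they awaken, with the same duration, water level and time of day.

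Because m and a remain unknown, F/N estimates a lower bound on p. Evidence for the wet surface is narrow and comes from darkling beetles, so try both stimuli on different batches of dormant flea beetles. If F stays at zero, test active adults and another escape cue. Only dissection can establish that muscles have degenerated.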